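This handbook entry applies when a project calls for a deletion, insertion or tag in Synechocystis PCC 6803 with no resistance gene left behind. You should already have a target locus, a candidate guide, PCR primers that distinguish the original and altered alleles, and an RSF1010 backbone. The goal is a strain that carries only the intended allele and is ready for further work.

1. Put untagged Cas9 behind Ptrc, its 5′ UTR, the constant region and riboswitch B. This choice matters most, because leak kills transformants, yet about twenty chromosomes need editing after induction. Turning expression down with PconII gives poor editing, and riboswitch C is both weak and leaky. Copy promoter and leader together, since their contributions have not been separated.
2. Add the guide and a donor with roughly 350 bp arms to direct repair.
3. Include PnrsB driving LVA-tagged MazF, because the backbone otherwise persists. The tag limits premature toxicity.
4. Select without inducer, alongside a control lacking Cas9 expression. Scarce transformants point to leak.
5. Suspend three fresh colonies separately to OD730 0.2 and plate fivefold dilutions with and without 0.25 mM theophylline. Expect heavy killing. More inducer costs survivors without improving editing.
6. Screen green colonies after 10–14 days, restreaking mixed ones on inducer to remove remaining wild-type copies.
7. Plate on nickel without antibiotic and test several colonies, since only about half lose the plasmid.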